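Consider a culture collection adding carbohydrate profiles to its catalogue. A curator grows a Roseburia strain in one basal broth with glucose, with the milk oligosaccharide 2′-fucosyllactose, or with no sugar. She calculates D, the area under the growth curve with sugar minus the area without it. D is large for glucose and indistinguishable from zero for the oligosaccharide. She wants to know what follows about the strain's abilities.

Roughly, D is proportional to sugar consumed multiplied by growth yield. Both factors can depend on the medium, so zero cannot establish inability. Glucose needs different machinery and resolves neither factor.

It follows that she must measure consumption directly, against uninoculated broth, and repeat in a second medium, such as yeast-Casitone. Loss with extra growth or acid in either demonstrates use.

Consumption also requires access, so a GH95 fucosidase justifies further media mainly if it is secreted or accompanied by a fucosyllactose transporter. Masking occurs in clostridia, but Roseburia needs its own test.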